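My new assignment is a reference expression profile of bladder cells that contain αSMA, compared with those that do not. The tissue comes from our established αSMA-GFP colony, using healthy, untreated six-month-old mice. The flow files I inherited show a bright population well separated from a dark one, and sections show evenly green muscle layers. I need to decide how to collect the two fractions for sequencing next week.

A promoter reporter can trail its protein by days while expression is switching on. That is why dark fibroblasts from a fresh infarct make a poor αSMA-negative group. These mice, however, are uninjured adults whose bladder muscle has expressed αSMA for months, so there is no wave of newly positive cells waiting to turn green. I will sort live cells on GFP as usual, gating viable singlets against a nontransgenic bladder. Then I will make the routine check of αSMA and Acta2 in both fractions and compare them within each mouse.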